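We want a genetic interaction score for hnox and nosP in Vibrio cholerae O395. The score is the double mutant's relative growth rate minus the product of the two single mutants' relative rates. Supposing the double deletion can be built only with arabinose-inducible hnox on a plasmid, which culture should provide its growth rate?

Cure the plasmid first, by passaging without kanamycin and replica plating for sensitive clones. In ε = W(double) − W(Δhnox) × W(ΔnosP), any error in W(double) passes straight into ε. Assuming lethality sets that term to zero, while an uninduced culture adds leakage and plasmid burden. The cured mutant actually grows almost like wild type, so the term is near one.

Sequence before and after curing, since this mutant carries an unintended nadC deletion, and test extra mutations by restoration and separate deletion. Then calculate ε from cultures free of antibiotic and arabinose.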